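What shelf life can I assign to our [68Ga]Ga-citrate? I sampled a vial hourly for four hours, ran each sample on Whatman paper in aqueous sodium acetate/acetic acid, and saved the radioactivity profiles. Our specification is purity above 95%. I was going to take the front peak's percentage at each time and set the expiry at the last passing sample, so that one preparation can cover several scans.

Best answer: Repeat the time course on iTLC-SG before assigning an expiry. Paper developed in acetate can divide free 68Ga into peaks near Rf 0.2 and 0.95, with the latter buried in your product peak. Gallium released during storage could thus be counted as intact tracer, making the shelf life too long. The hidden fraction is unknown, so reprocessing your profiles cannot recover it.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Run eluate and fresh product on separate iTLC-SG strips. Expect peaks near 0.1 and 0.9 respectively, and require a single eluate peak with nothing in the product zone. Findings are mixed across laboratories, so this check is essential. Running eluate on your paper too will show whether it splits there.
3. At each time point, apply a few microlitres and develop for about 8–10 cm, exactly as for the controls.
4. Put the integration boundary on the baseline between the control peaks, near 0.5.
5. Correct for background and decay, then calculate purity (%) = 100 × product counts / total strip counts.
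6. Alongside each sample, develop another iTLC-SG strip in acid-citrate-dextrose solution A. Colloid (%) = 100 × origin counts / total strip counts. Free gallium joins the product at the front here, so this strip cannot measure it. Do not deduct colloid from the purity, since the acetate strip's origin should already include it.

If the acetate controls fail, try iTLC-SG in methanol/acetic acid (9:1), where free gallium stays put and product reaches the front, and repeat the controls. If you test recovery by adding eluate, spare citrate may bind some of it, so low recovery alone does not prove poor separation.

Set the expiry within the period over which the new measurements stay above 95% and your other specifications hold, and confirm it with further batches.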